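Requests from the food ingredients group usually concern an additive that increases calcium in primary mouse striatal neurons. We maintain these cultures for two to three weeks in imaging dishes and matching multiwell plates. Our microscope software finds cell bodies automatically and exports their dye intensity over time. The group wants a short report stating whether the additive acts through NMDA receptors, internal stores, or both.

Never exclude NMDA receptors from the automatic export alone. Store-rich cell bodies can show complete inhibition by store blockers and none by MK-801 while substantial influx occurs elsewhere.

1. Prepare a concentration series with a vehicle control, because influx can begin well below the level at which somata reveal it. Test each level unblocked, with 0.5 µM MK-801, with store blockers, and with the combination.

2. Make sure the inhibitors are adequate. MK-801 should suppress a glutamate response. For stores, start with 200 µM ryanodine and 2.5 µM bastadin 12, as some releasers resist ryanodine by itself.

3. Bring neurites into view, since they are the probable site of entry. Apply fixed criteria to morphology images to outline cell bodies, neurites, and total cellular area. Keep all three outputs so that bright somata cannot swamp the thin processes, and check each with NMDA.

4. Remove background and express each output as (F − F₀)/F₀, using its own resting value as F₀. Inspect roughly the first and fifth minutes, because inhibition may show better on the plateau.

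5. Always follow a negative MK-801 result with an uptake assay. The dendritic location has only been inferred, so imaging cannot replace this check. Incubate the matching plates with additive and ⁴⁵Ca for ten minutes under the same treatments. Wash with ice-cold calcium-free buffer plus 2 mM EGTA, then lyse and count.

6. Compute fractional block as 1 − (additive with blocker − blocker alone)/(additive − vehicle). The controls matter because MK-801 may cut basal uptake by about half, and store blockers may lift it by more than half.

7. Report the assays separately, since they measure different quantities and cannot yield joint source percentages. Evoked uptake prevented by MK-801 shows NMDA receptor involvement, possibly indirect. If it withstands store blockade, it probably does not require release. If only somatic traces are available, state that involvement elsewhere is unresolved.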